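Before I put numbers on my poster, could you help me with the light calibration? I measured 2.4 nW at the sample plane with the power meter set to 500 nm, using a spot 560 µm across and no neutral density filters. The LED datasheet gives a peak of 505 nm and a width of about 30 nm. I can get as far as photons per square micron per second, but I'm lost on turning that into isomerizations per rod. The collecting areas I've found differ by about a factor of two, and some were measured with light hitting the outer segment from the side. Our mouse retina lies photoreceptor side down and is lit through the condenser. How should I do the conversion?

Multiply the photon flux by a spectral correction and an end-on collecting area. I'd use 0.5 µm², which gives about 1.2 × 10⁴ isomerizations (R*) per rod per second without filters.

- A 505 nm photon carries 3.93 × 10⁻¹⁹ J, so 2.4 nW is 6.1 × 10⁹ photons/s. The meter's 500 nm setting makes little difference.
- The spot covers π × 280² = 2.46 × 10⁵ µm², giving 2.5 × 10⁴ photons/µm²/s, provided it is uniform and all lands on the sensor.
- Mouse rhodopsin peaks near 500 nm, so your LED is roughly 0.93 times as effective as light at the peak. For a more exact factor, weight the LED's photon spectrum by a Govardovskii pigment template.
- The product is 2.5 × 10⁴ × 0.93 × 0.5, or about 1.2 × 10⁴ R*/rod/s.

In a flat mount, light travels along the outer segments whichever face it enters, so side-on values don't transfer directly. Published areas also differ with polarization and assumed rod dimensions. As a check, a rod 1.4 µm wide has a cross section of 1.5 µm², absorbs about half the axial light and isomerizes with an efficiency of 0.67, giving about 0.5 µm². That already includes quantum efficiency, so don't apply it again.

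On an upright microscope, condenser light reaches your photoreceptors first. On an inverted one, it crosses the inner retina with little loss. If it also crosses a supporting membrane or filter paper that was absent during calibration, measure that material's transmission wet and multiply by it.

For dimmer stimuli, multiply by each neutral density filter's transmission, measured with this LED because nominal values can be off. For flashes, also multiply by duration, so an unfiltered 10 ms flash gives about 120 R*/rod.

On the poster, give the photon flux and write "Isomerization rates were estimated assuming a rod collecting area of 0.5 µm²." That is your largest uncertainty, and anyone preferring another value can rescale.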